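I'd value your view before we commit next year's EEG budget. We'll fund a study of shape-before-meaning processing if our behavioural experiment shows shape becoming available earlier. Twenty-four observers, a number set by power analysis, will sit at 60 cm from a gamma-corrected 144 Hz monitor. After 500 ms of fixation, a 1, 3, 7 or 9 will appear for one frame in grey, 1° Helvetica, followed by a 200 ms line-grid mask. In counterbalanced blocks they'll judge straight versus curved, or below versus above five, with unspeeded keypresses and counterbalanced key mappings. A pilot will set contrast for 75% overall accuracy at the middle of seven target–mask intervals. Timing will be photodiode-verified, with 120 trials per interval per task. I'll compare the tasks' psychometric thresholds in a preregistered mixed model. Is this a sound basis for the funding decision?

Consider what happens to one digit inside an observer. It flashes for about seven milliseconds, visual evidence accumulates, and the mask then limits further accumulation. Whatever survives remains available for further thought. But what if nothing survives? Your grid is made of lines, so it may erase 1 and 7 more often than 3 and 9. An apparently empty trial then suggests "straight", while saying nothing about magnitude, since 1 is below five and 7 above.

Suppose observers see straight digits on 20% of trials and curved ones on 60%, and answer "straight" whenever they see nothing. They score 80% on shape and 70% on magnitude, although every seen digit supplies both answers at once. You would get smooth curves, a lower shape threshold and quite possibly a significant preregistered effect. You would read that as shape preceding meaning and fund a study of a guessing strategy.

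Before running the comparison, measure each digit's detection d′ at all seven intervals, with half the trials blank. Adjust each digit's contrast until detection is similar away from floor and ceiling, retest, and keep those contrasts for both judgements.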